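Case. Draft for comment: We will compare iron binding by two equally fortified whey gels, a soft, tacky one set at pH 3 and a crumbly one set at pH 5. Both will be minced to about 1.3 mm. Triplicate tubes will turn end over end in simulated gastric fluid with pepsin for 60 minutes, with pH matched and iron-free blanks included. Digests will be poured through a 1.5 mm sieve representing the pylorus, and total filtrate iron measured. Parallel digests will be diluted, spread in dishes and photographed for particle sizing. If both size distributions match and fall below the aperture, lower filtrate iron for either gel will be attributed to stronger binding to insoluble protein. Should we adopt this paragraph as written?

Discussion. The proposed inference depends on particles that look smaller than 1.5 mm in a dish having been free to cross the sieve. Passage itself is never measured, and the photographs show a diluted, spread sample, whereas the sieve receives undiluted digest.

If that assumption fails, a mechanism is readily available. Soft, tacky pieces tumbling together for an hour can stick into clumps or form a mat on the mesh, while crumbly pieces remain separate. Dilution and spreading could then break the clumps apart, giving matching size distributions for digests that sieve very differently. With pieces of 1.3 mm and openings of 1.5 mm, even pairs could be held back. The pH 3 gel would appear to bind more iron simply because more of it stayed on the sieve.

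Pepsin might remove the tacky surfaces or dissolve the soft gel quickly, so clumping is a risk rather than a certainty. However, the interpretation also fails if there is no clumping. When every particle passes, iron bound to insoluble protein passes with it and is counted in total filtrate iron. Stronger binding alone therefore cannot lower the reading. A deficit requires material to be left behind, which makes physical retention the stronger explanation for precisely the result the draft would attribute to binding.

Other candidates carry less weight. Matching the digestion pH addresses differences in iron solubility, the blanks account for background iron, and equal fortification removes unequal loading. None of these controls reveals what remains on the mesh.

The measurement consequently needs to separate dissolved iron from solids. Centrifuging whole, unsieved digests and measuring iron in both the clarified supernatant and the pellet would do that, while also checking recovery. Pellet iron should be expressed against pellet protein, because a gel that digests more slowly can hold more iron without binding it more tightly.

The paragraph should not be adopted as written, and confidence in that judgement is high. It should specify the centrifugation comparison and report iron associated with insoluble protein, with sieve results described only as passage.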